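Under the microscope, the gene regulator YAP1 can fill a cell's nucleus. Isolate the nuclei, though, and much of it is gone. It slips away during lysis and washing, while the tightly bound histones used as controls stay reassuringly in place.

Photosynthesis researchers meet something similar when they speed up cyanobacterial membranes by stripping off part of an enzyme with EDTA. The loosely attached light-gathering antennae leave too, hiding much of the improvement in dim light. Both preparations remove more than anyone intended.

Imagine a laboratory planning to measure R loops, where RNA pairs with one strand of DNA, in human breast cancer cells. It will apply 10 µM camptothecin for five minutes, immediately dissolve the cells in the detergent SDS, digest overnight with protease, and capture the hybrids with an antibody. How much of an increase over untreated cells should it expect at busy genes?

Like YAP1 and the antennae, the RNA has to hang on throughout a preparation. What loosens it is peculiar to this experiment. Camptothecin catches the enzyme topoisomerase I between cutting DNA and rejoining it, and detergent ensures that the job is never finished. Nearby hybrids probably unwind at the resulting nicks, which untreated cells mostly lack. The laboratory should expect a shrunken increase, or none, even where the drug produced a real one.

YAP1 can be chemically tethered and antennae replaced, but here living cells can make the repair themselves. Rinse away the drug and allow about 15 minutes in warm, drug-free medium, so that the DNA is resealed before it meets SDS. Handle untreated dishes identically, and test that starting interval against immediate lysis.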